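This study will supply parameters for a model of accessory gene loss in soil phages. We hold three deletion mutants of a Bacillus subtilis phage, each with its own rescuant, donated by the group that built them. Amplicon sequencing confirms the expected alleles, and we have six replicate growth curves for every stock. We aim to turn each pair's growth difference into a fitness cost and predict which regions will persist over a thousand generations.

No cost will enter the model until we have tested whether its mutant and rescuant share a background. Correct amplicons are compatible with a dozen or more protein-altering differences elsewhere, arising from passage, plaque purification or mislabelling. These could create, exaggerate or hide a cost in all six replicates, and the model would compound the error. There is little evidence on how common such mismatches are, so we will examine every pair, including any that grow alike.

1. We will sequence whole genomes from the six lysates used for the growth curves, and from the parent if obtainable, keeping further propagation to a minimum.
2. We will align all reads to a single reference and search for substitutions, indels, large deletions and foreign segments. We will confirm each deletion's endpoints and list regions that remain unresolved.
3. We will annotate each variant's coding consequence and calculate its frequency as supporting reads divided by total reads at the site. Intermediate values will flag possibly mixed stocks.
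4. We will make the deciding comparison within each pair. Essentially all near-fixed variants outside the repaired region should be shared. Many private variants on both sides will cast doubt on the pedigree, and any unshared variant will count as a possible contributor.
5. Where only the deletion differs, we will calculate its cost as one minus the ratio of mutant to rescuant growth rate. The cost will belong to the deleted region, including effects on adjacent genes. A sequenced, matching parent may serve as the control instead.
6. Where other differences exist, we will reconstruct the pair from one clone, resequence it, since construction can also introduce variants, and repeat the curves.

A mismatch weakens an estimate without showing it to be wrong. Pairs awaiting resolution will be reported as measured differences between stocks, with other mutations not excluded, and withheld from the predictions.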